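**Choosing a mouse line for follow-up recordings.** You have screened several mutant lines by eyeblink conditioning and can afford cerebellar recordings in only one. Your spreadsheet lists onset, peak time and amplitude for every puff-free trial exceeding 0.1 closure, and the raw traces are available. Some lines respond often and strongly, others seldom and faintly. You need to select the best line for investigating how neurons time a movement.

Rows in such a spreadsheet come from two sources: learned blinks and small chance movements that cross 0.1. Faint responders contribute proportionally more of the second kind, so ranking raw latencies may send you to record from a line that simply learns badly.

Before choosing, graph amplitude against latency for each line. Compare any low, diffuse band with first-session trials and detections during stimulus-free periods. Then base the ranking on differences from controls in this model, run for both onset and peak:

`latency ~ line + amplitude + factor(session) + (1|mouse) + (1|mouse:session)`

Enter raw trial amplitudes, using a spline for a curved trend. A line whose amplitudes scarcely overlap those of controls cannot be ranked reliably.

With line identities hidden, set a cutoff above the band. Repeat the comparison, including each animal's latency standard deviation divided by its mean. Favor a line whose abnormality survives among large blinks of matched size, taking confidence intervals into account. Keep the unadjusted ranking visible too, because adjustment can obscure a mutation that truly alters both size and timing.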